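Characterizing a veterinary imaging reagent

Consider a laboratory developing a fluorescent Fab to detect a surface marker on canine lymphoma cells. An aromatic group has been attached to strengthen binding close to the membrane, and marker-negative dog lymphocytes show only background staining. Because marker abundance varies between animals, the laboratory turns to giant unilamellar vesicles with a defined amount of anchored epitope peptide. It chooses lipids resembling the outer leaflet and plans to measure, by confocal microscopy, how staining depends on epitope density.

A useful model of this surface needs a polymer coat as well as realistic lipids. An aromatic conjugate that ignores marker-negative cells can still bind substantially to a naked bilayer, exaggerating both sensitivity and off-target risk. Tight packing is no safeguard. Cholesterol and phosphatidylethanolamine increase this binding, probably by exposing hydrophobic sites, while sphingomyelin and phosphatidylserine reduce it. On cells, the glycocalyx is the likely barrier, and a PEG-lipid can take its place.

1. Prepare peptide-free mixtures with x mol% DSPE-PEG2000, for x from 0 to 5. POPC and cholesterol each make up 0.4(100−x) mol%, and sphingomyelin makes up 0.2(100−x). The usual starting choice, x = 3, gives 38.8%, 38.8% and 19.4%. Replace a little POPC with lipid dye.

2. Incubate separately with the conjugate and the unmodified Fab at working concentration, such as 250 nM for 15 minutes. For at least 20 vesicles in each condition, divide membrane intensity at the equator by background intensity.

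3. Select the smallest x that brings the conjugate to the unmodified Fab's baseline. This is the decisive step, since leftover lipid binding would look like detection of sparse antigen. Repeat it whenever the lipids change.

4. Add anchored peptide to the selected mixture in organic solvent, then electroform. Begin at one peptide per 250 lipids.

5. Before varying density, test both proteins on coated vesicles with epitope, without peptide, and with a mutant whose critical residues are replaced by alanine. Only the first should stain. Confirm the pattern on marker-positive and marker-negative dog cells.

6. Include epitope-bearing PEGylated POPC as a positive control, which may need 5 mol% PEG-lipid. Unmodified Fab can bind here yet fail on correctly assembled cholesterol-rich vesicles.

These amounts derive from just one Fab and are provisional. Matching cellular specificity neither guarantees matching affinity nor proves the glycocalyx explanation. Leave PEG out when intrinsic lipid affinity is the question. It may also be dispensable if bare vesicles already stay dark.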